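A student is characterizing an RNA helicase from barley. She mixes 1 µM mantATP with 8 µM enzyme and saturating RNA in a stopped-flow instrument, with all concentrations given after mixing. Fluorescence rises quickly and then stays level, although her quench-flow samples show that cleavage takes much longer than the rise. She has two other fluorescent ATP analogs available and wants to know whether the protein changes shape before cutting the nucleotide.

**1. Does the level trace exclude a shape change?**

No. If cleavage and release quickly follow that change, departing diphosphate dims at the rate at which the change brightens the signal. With fast binding, the net amplitude is roughly fD × ΔFD − fT × ΔFT, where f is the fraction bound and ΔF is the enhancement of the product (D) or initial (T) complex. The terms can cancel.

**2. How should she choose among her analogs?**

She should mix each diphosphate with enzyme-RNA, fit kobs = kon[diphosphate] + koff, and confirm koff by an unlabeled ADP chase. Kd = koff/kon should lie well below her enzyme concentration. Retention is about [E]/([E] + Kd), so at 8 µM enzyme, a Kd of 2 µM retains 80%, whereas 32 µM retains 20%. She should take the best-retained analog that is still cleaved and binds several times faster than the next step.

**3. Would a slow rise matching the cleavage rate establish the order?**

No, because either step could limit both. She needs identically labeled ATPγS, verified to stay essentially intact during recording. A surviving rise supports a change before cleavage.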